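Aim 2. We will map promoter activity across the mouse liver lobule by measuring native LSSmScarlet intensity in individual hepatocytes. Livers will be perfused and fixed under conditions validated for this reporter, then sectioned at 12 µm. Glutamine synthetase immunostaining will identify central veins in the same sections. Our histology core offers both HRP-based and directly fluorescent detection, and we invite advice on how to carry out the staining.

Reviewers will ask about fixation, but your validated conditions answer them.

What matters more is that a landmark stain and a quantitative signal will share one specimen. A detection method brings its preparatory steps with it, and these act on every molecule present, including the one whose brightness is the measurement.

Choosing HRP would normally bring a hydrogen peroxide block, particularly in liver. That could push weakly expressing hepatocytes below detection, making the promoter appear confined to its strongest zone, or silent throughout.

Please specify a peroxide-free method. Asking the core for its gentlest block will not do, because 15 minutes in 0.3% at room temperature can extinguish LSSmScarlet, just as 3% can. I suggest three 5-minute PBS washes, an hour in 5% normal serum with 0.3% Triton X-100, the primary, and a far-red fluorophore-conjugated secondary. Include a pilot that images the same hepatocytes before and after staining at fixed settings, beside a buffer-only section. Report retention as background-subtracted intensity afterwards divided by that beforehand, and verify that faint cells remain detectable.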